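An electrochemist whose platinum and nickel glucose sensor weakens with each scan would naturally reach for a positive cleaning voltage. Yet mildly positive holds make matters worse, possibly because the product, gluconate, clings to oxidised nickel. A mildly negative hold helps. The broad idea is that uncleared products can limit a catalyst, even after a step that seems to reset it.

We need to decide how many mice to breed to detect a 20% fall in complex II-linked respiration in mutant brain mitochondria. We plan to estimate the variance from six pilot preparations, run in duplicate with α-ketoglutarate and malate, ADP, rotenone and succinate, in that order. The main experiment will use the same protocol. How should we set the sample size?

A power calculation assumes that the effect survives the assay. Here the reading follows other reactions in the same vessel, whose residues may control it.

| Sensor | Mitochondria |
|---|---|
| Nickel surface | Complex II |
| Gluconate, possibly | Oxaloacetate, probably |
| Earlier scans | Earlier substrates |
| Negative hold between scans | Glutamate, present throughout |

Both genotypes may read low and converge, so even a large colony could deliver a convincing false negative.

Fix the substrates before counting mice. Rotenone doesn't prevent α-ketoglutarate from cutting brain succinate rates by 40% or more relative to glutamate, enough to hide the effect you seek. Nor can you apply a fixed correction, because suppression can differ between groups. Run the pilot without α-ketoglutarate, using 10 mM glutamate, 2 mM malate, 2 mM ADP and 10 mM pyruvate, followed by about 1.5 µM rotenone and 10 mM succinate. Calculate the sample size from the variation between animals in those runs, and keep that protocol.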